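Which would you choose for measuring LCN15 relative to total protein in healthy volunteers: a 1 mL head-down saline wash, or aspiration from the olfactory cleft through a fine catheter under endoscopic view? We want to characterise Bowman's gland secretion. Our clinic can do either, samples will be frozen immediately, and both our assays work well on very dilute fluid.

Dilution is the obvious objection to washing, but your assays tolerate it and the ratio cancels it.

The catheter's drawback is that it draws from a single point on a mixed surface. When the desired source is patchy and partly out of reach, seeing the tip in position says little about whose secretion enters it.

Respiratory mucus could therefore depress your aspirate's ratio and make the glands look less productive. This probably explains why cleft sponges give only about a tenth of the LCN15 enrichment of head-down lavage. That finding has limited support, and extending it to suction is a suspicion.

Make the wash your default. Warm the saline to 37°C, instil it with the volunteer kneeling and their forehead on the floor, wait one minute, and collect on standing. To test the catheter, use it in the opposite nostril in a few people, and obtain respiratory mucus with a ten-minute sponge. Switch only if aspiration gives greater LCN15-to-protein enrichment over that reference, however concentrated the aspirate is.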